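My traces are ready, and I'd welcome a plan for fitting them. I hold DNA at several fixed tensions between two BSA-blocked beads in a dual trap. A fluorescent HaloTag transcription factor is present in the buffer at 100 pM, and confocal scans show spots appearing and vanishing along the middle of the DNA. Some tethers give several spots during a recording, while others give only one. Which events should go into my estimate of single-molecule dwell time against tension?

Use all events that pass your ordinary imaging criteria, including those from tethers with one spot.

I would insist on repeated binding if the protein were fixed to a bead and the load passed through its attachment. A molecule that was only adsorbed could then be ripped away on its first event, and you would check for that using the fusion on beads without coupling ligand. But your factor arrives from the buffer. The tension runs through the DNA, and the protein has no bead anchor whose failure could end a dwell. At low concentration, some tethers will receive just one visitor by chance.

Go ahead with standard dwell analysis. Keep isolated spots whose brightness matches one fluorophore, and measure each from appearance to disappearance. Treat dwells interrupted by tether breakage or the end of recording as censored. Fit the survival curve at each tension, accounting for your time resolution. If it is a single exponential, subtract the separately measured bleaching rate from the fitted rate and take the reciprocal. Bootstrap over tethers for confidence intervals.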